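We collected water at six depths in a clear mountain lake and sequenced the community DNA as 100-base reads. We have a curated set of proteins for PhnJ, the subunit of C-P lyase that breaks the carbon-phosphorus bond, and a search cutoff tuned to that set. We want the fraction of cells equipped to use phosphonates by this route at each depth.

Genuine hits scale with carrier cells, gene length and copy number. Therefore calculate P = (hits ÷ length ÷ copies per carrier) ÷ mean(hits ÷ length of universal single-copy genes).

Short fragments of other proteins can match too, so P equals true prevalence plus gene-specific background. That probably explains why phnJ, despite curation and tuning, can exceed a required partner roughly tenfold and trend oppositely.

True prevalence is shared, so calculate P separately for phnI, phnJ and phnM. Require matching abundances, best-hit lineages and depth trends. Otherwise, report all three, provisionally favoring the lower, taxonomically plausible values.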